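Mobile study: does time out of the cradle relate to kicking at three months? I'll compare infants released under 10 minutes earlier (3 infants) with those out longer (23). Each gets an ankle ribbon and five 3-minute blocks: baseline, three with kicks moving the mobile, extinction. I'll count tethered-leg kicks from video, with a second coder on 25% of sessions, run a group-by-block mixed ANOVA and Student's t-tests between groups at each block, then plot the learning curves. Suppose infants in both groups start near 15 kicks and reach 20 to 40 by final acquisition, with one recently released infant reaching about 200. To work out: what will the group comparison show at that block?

Could one vigorous kicker drive the test? Counts of roughly 30, 30 and 200 average 87, against about 30 in the other group. The outlier inflates the variance, but Student's test pools it with 23 tightly clustered infants, giving a standard error of only about 18. That makes t roughly 3.2 on 24 degrees of freedom, with p near 0.004. Welch's test would give t near 1, and dropping that infant erases the gap. I should plot individual curves and use an exact rank test.

The planned comparison will show significantly more kicking in recently released infants, but it will reflect one baby and won't establish a cradle effect.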